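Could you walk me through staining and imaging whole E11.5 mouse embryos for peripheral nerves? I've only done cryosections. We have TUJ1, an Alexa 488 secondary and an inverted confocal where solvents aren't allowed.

I'd stain them free-floating and clear in RIMS, which is aqueous. Allow about a week, rocking throughout.

1. Dissect in cold PBS, remove the membranes and prick the hindbrain roof so antibody doesn't pool.
2. Fix in 4% PFA overnight at 4°C, then wash in PBS.
3. Block overnight in PBS with 1% Triton, 5% serum from the secondary's host and 0.02% azide.
4. Incubate in TUJ1, starting at 1:500 in block, for three days at 4°C. Include a no-primary embryo.
5. Wash six times, an hour each, in PBS with 0.5% Triton.
6. Add secondary at 1:500 for two days at 4°C in the dark, then repeat the washes.
7. Clear overnight in RIMS (40 g Histodenz in 30 ml of 0.02 M phosphate buffer).
8. Lay each embryo sideways in RIMS in a glass-bottomed dish, under a coverslip on spacers.
9. Tile at 10x with 10% overlap, a 1 Airy unit pinhole and roughly 4 µm steps. Flip the embryo for the far side.

Check one in PBS before clearing, when the cranial and spinal nerves should already be obvious. Histodenz (iohexol) dims Alexa 488, but TUJ1 is usually bright enough to cope. If the fine branches disappear in RIMS, try fructose-glycerol, which is iodine-free. If blood autofluorescence obscures them, let the next litter bleed out in PBS before fixing, or borrow a far-red secondary.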